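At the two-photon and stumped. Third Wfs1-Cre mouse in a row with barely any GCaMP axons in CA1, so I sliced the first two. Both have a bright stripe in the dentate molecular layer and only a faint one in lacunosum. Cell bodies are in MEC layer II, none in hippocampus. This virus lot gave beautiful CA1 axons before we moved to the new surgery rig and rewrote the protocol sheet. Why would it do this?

My first suspect is that the new rig or sheet has put your injections too ventral. In Wfs1-Cre mice, dorsal MEC injections label the projection to lacunosum, but going roughly 0.4 mm deeper can favor dentate and weaken CA1, even with Cre working properly. Ventral Wfs1 cells may include reelin-positive stellate cells, which project to the dentate molecular layer. That explanation is unproven, and the right depth needs checking with your own virus.

The other candidate is a dose change hidden in the move. Too much Cre-dependent virus can recruit stellate cells through trace Cre activity or vector leak. A dropped dilution step would do it, as would an injector delivering more than you think, but neither explains the fainter CA1 well.

Today, compare the old sheet or surgery notes with the new version for depth, where it is zeroed (skull or dura), head tilt, arm angle, dilution, volume and rate. Ask whether the old working aliquots were already diluted. Check the pump's syringe setting and eject into oil to measure its output (100 nL makes a sphere about 0.58 mm across).

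Then stain your existing slices for reelin and Wfs1 or calbindin, ideally beside an old good brain. A ventral or lateral shift points to targeting, even if the labeled cells are Wfs1-positive, so relevel the skull and confirm coordinates with dye. Pilot your current depth against the old one, or start from AP −4.85, ML +3.45 and DV −3.3 mm from bregma. GCaMP in and between islands at the usual site points to dose, so restore the old dilution and volume. If the old settings are lost, pilot 1:3, 1:10 and 1:30 dilutions at 100 to 150 nL and about 50 nL/min. Include a Cre-negative at the current dose, where a dentate stripe would confirm vector leak, and check histology before implanting more windows.

While this mouse is under the objective, take a stack down through the fissure, roughly 500 to 700 µm below the alveus, if your window allows. Bright axons beneath a dim lacunosum would suggest the same problem, and more laser power won't rescue the experiment.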